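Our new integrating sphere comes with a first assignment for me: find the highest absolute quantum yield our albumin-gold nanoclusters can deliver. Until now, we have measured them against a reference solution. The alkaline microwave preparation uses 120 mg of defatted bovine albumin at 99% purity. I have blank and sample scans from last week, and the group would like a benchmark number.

Reporting last week's value as our ceiling would undersell the material. Whatever instrument counts the photons, albumin stripped of fatty acids makes somewhat weaker emitters. Very pure albumin that keeps them would be my choice off the shelf.

With our powder, I will divide a new preparation equally and promptly give one portion 1.39 mg of palmitic acid in ethanol, six per protein. Addition after heating still works, raising yield by something like a fourth. Lots may differ, so the other portion gets solvent alone, and both enter the sphere equally aged.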